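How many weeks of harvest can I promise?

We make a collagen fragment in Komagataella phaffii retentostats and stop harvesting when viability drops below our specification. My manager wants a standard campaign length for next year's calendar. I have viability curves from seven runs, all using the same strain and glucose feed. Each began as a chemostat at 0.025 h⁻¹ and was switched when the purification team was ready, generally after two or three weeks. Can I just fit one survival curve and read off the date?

Split those curves by chemostat duration first. Waiting another week can lower subsequent viability and nearly double maintenance, although the culture looks steady and few generations pass. A pooled curve could overpromise for late switches.

Standardize on about seven volume changes, roughly twelve days, with steady state confirmed. When purification is booked up, inoculate later. Base your calendar on replicated runs following that schedule.

Evidence is too thin to say how much viability a delay costs, so test two durations in replicate before permitting longer waits.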